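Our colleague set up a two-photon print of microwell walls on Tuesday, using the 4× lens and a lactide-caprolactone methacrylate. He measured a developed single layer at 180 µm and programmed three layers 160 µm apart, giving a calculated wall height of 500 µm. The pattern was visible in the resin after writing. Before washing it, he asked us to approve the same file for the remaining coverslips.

Approving 500 µm would credit these walls with a height they may lose in the solvent. Overlapping layers can still shrink, buckle or wash off, and single-layer height can overstate workable spacing roughly fivefold. That figure has narrow support, so he should check his own system. Have him develop 500 µm blocks spaced at 10–160 µm, view them sideways, and keep the widest spacing that reliably preserves shape and height. Stronger or slower exposure is unlikely to mend widely spaced layers. He can shorten the job afterwards by scanning faster.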